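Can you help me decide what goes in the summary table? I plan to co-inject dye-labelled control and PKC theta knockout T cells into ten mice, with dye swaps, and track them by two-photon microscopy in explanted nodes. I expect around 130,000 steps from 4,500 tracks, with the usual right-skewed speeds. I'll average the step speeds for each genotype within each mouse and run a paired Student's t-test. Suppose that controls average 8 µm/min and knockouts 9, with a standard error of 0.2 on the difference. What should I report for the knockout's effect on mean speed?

The right skew catches my eye first, since you're using a t-test. What needs to be roughly normal, though, is the set of ten within-mouse differences, and those are built from averages. Each genotype in each mouse contributes about 6,500 steps from about 225 tracks. Steps within a track are correlated, but even counting only tracks, that is plenty of averaging to make the means close to normal with ordinary speed distributions. Subtracting paired means removes much of any remaining shared asymmetry. So the skew won't materially affect this test, and the arithmetic mean is the quantity you asked about anyway.

The mouse is the right unit of replication, co-injection gives both genotypes the same node and imaging conditions, and the swaps balance dye effects. I'd use the analysis as planned.

The difference is 1.0 µm/min with a standard error of 0.2, giving t = 5.0 on nine degrees of freedom and a two-sided p of about 0.0007. The 95% interval is 1.0 ± 2.26 × 0.2, or 0.55 to 1.45 µm/min.

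For the table, report that mean speed was 8.0 µm/min in controls and 9.0 in knockouts, an increase of 1.0 µm/min, or 12.5% (95% CI 0.55–1.45 µm/min; paired t-test, p ≈ 0.0007; n = 10 mice). The track and step totals can go in a footnote.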